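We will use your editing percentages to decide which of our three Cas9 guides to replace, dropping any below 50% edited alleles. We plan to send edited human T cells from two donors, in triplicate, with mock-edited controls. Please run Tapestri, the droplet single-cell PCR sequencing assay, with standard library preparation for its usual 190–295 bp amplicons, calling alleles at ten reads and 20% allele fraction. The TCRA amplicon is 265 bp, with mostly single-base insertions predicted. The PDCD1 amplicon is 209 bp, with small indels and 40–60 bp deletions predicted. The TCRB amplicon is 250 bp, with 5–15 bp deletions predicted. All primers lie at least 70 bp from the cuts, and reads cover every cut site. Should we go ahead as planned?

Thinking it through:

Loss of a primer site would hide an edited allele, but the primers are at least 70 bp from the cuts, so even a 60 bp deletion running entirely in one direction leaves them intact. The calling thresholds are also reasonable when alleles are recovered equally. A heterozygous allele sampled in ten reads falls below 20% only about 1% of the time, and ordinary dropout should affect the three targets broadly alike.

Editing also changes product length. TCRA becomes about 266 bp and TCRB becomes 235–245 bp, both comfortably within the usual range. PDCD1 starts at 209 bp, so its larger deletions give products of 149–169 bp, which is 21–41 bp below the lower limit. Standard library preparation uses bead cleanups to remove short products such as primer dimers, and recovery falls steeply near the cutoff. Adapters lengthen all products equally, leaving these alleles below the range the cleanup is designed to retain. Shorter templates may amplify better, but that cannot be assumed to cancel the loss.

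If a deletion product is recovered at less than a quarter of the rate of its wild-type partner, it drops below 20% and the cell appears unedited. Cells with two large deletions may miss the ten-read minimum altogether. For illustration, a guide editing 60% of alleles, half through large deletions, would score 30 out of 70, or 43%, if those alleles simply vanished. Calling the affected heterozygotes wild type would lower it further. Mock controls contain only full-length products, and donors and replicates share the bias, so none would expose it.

Exposing it requires a different measurement of the same cells. Bulk amplicon sequencing, prepared so that short products are retained, would give both an edited fraction and a distribution of deletion lengths. Agreement on small indels alongside a single-cell shortage of 40–60 bp deletions would implicate the assay.

Moving the primers outward is tempting, since it would bring the shortened products back into range. However, loss during cleanup is only a hypothesis. Software can also miss reads containing large gaps, and nothing in the design tells us which effect would dominate. A new amplicon would therefore need the same comparison before anyone relied on it.

The plan should change before any guide is dropped. Reserve DNA from each edited population, sequence PDCD1 in bulk alongside the Tapestri run, and base that guide's fate on the bulk figure if long deletions are depleted in the single-cell data. TCRA and TCRB can proceed unchanged. Undercounting at PDCD1 is a credible risk, although its size will remain unknown until the two measurements are compared.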